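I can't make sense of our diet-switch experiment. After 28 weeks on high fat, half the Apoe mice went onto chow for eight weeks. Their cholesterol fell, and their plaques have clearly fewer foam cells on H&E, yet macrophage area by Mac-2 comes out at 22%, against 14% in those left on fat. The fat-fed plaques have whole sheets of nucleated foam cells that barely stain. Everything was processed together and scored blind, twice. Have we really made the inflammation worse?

Probably not. My best bet is that Mac-2 is undercounting macrophages in the fat-fed mice. Those sheets of nucleated, unstained foam cells are being scored as something else, so your 14% is probably too low.

Mac-2 is galectin-3, which marks only a subset of plaque macrophages. That share tends to fall as plaques advance and recover when dietary cholesterol is withdrawn, so after the switch to chow, stained area could rise while numbers fall. Lipid vacuoles add to the bias, since a swollen cell has little cytoplasm to pass your threshold. Processing together and scoring blind wouldn't protect you from either effect.

The other serious possibility is that the pale sheets are foam cells derived from smooth muscle, which are common in old Apoe plaques. Also check the denominator, because the same macrophage area in a smaller plaque gives a higher percentage. You can do that today by comparing absolute areas.

Next, stain adjacent sections from four or five mice per group for CD68, PU.1 and smooth muscle actin. PU.1 is especially useful because it's nuclear, so lipid doesn't distort the count. If the pale cells have PU.1 and CD68, they're macrophages that Mac-2 missed, and you should rescore the whole study with CD68, as cells per plaque and per square millimetre. Co-stain for Mac-2 and report separately the fraction of CD68-positive cells that carry it in each mouse, which I'd expect to be higher on chow. If the pale cells lack PU.1 while neighbouring macrophages stain, smooth muscle origin becomes likelier, even without actin, which these cells often lose. CD68 alone won't settle it, because they can acquire that too. If the stains are ambiguous, outline the foam cell area on H&E and report it as such.

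To judge inflammation itself, you'd want a separate readout, such as Il1b in situ hybridisation, with necrotic core size and picrosirius red collagen showing whether the plaques look more stable. For now, call your measurement "Mac-2-positive area". Lower cholesterol and fewer foam cells both suggest the switch helped.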